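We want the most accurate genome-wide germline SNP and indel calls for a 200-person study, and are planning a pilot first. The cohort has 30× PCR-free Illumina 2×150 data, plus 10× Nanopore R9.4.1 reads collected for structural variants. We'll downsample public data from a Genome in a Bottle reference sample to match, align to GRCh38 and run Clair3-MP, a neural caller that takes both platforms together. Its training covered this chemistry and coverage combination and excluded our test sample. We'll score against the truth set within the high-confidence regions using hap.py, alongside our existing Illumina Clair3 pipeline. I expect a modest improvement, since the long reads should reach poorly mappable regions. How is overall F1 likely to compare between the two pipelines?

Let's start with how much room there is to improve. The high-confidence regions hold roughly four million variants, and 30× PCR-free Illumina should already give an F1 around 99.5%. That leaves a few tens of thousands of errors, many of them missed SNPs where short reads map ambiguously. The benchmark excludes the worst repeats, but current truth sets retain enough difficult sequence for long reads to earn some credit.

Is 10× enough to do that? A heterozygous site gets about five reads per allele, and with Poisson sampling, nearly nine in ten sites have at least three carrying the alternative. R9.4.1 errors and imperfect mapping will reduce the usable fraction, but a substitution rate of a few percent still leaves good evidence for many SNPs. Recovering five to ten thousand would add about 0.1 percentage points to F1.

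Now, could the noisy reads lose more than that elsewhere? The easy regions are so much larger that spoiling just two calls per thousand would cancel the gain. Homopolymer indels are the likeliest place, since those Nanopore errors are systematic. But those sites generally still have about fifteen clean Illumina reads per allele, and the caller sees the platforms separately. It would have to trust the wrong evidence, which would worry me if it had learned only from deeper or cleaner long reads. Still, having seen this mixture in training is a long way from being misled fewer than two times per thousand. A network learns an imperfect weighting of its inputs, and nothing forces it to match a dedicated Illumina model wherever Illumina is sufficient. So I can't assume it clears that bar.

No further arithmetic will settle this, and I need the experimental record instead. When tested, shallow R9.4.1 added to already adequate short reads has tended to spoil more than it rescues, sometimes doubling or tripling the error despite appropriate training. Indels take the worst of it, perhaps because the platforms suggest competing alleles in repeats. That record is short and differs between laboratories, so it gives me a likely direction without any certainty.

So I expect joint calling to lower overall F1, even if some poorly mappable sites improve. I'd run the pilot as a test of whether the extra reads do harm, reading the false positive and false negative counts for SNPs and indels alongside the headline score. Illumina Clair3 should remain the study's pipeline unless those counts favour the combination genome-wide.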